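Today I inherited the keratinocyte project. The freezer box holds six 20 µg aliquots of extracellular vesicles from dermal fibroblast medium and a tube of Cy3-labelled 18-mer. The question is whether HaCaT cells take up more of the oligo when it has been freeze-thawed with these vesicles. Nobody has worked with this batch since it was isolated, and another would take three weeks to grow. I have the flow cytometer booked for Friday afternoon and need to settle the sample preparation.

Most people would load the vesicles and then ultracentrifuge away the leftover dye-labelled oligo. With only 20 µg, though, I could lose practically all my signal in that one run, probably because so little material comes back from the tube. Dark cells would tell me nothing about the carrier. Since nobody has checked recovery, I will keep the mixture intact and account for free oligo with a control.

First, I will bring one aliquot and 1 nmol of oligo to 20 µL in Opti-MEM, which can go straight onto cells. Each of three cycles will consist of a liquid nitrogen freeze, 10 minutes at −80 °C, a thaw at 25 °C, and 10 minutes of shaking at 700 rpm.

Next, all 20 µL goes into a well of roughly 100,000 cells, made up to 250 µL with medium containing vesicle-depleted serum. That gives 4 µM oligo. Its partner well must also contain 4 µM, in identical buffer without vesicles. Matching only the amount I think was loaded would credit the vesicles with uptake of all the remaining free oligo. Untreated cells will set my gate, and lipofected cells will show that I can detect uptake.

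Four hours later, I will wash, detach and analyse the cells. My result is the vesicle well's fluorescence minus its partner's, reported alongside percent positive. A slim difference calls for a vesicle dose series. Even a large one would not prove that the oligo was enclosed or reached the cytosol.

I will spend one aliquot checking loading on 4 µm aldehyde/sulfate latex beads, using slow washes and an oligo-only sample that should remain dark. The warning about spinning has a narrow evidence base, so I can also compare beads before and after a trial spin. Should free oligo alone light up the cells strongly, I will have to grow more material, purify it, and confirm recovery.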